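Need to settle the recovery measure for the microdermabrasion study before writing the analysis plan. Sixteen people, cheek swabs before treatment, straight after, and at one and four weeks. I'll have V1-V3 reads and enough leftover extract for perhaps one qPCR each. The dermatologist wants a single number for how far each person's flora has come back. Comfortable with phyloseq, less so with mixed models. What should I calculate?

I'd calculate each person's Bray-Curtis similarity to their own baseline, with week four as the primary endpoint.

1. Remove contaminants and convert ASV counts to proportions.
2. Run phyloseq::distance(ps, "bray") and report 100 × (1 − distance) for each visit against baseline.
3. Plot individual trajectories and compare week four with immediately after treatment using a paired Wilcoxon test. You don't need a mixed model.
4. Spend the qPCR on total 16S copies, reporting log10 change from baseline separately, since proportions can recover while numbers remain low. Freshly abraded skin may yield mostly contaminants, exaggerating the apparent recovery. This isn't certain on cheeks, so check that those swabs exceed your blanks before including them in step 3.

Even untreated skin won't score 100, so add a second baseline or an untreated site as a benchmark if you still can. Avoid expressing recovery as a fraction of the initial disturbance, which becomes unstable when someone's profile barely shifts.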